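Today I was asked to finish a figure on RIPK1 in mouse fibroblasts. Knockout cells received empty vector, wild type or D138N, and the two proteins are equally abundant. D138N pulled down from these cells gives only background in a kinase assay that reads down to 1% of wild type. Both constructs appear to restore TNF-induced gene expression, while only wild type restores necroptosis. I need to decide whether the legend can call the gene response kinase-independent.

The 1% detection limit settles this for me. A split result would trouble me with a partly active allele like LKB1 K78I, whose roughly 10% activity can restore transcription while leaving tumor growth unchecked. There I would need D194A. Here the mutant has already tested inactive from our own cells, so the ordinary interpretation holds.

I will take log expression of the genes that wild type clearly changes and compute (D138N − empty vector)/(wild type − empty vector). If that is close to one, my legend will say that the data support kinase independence.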